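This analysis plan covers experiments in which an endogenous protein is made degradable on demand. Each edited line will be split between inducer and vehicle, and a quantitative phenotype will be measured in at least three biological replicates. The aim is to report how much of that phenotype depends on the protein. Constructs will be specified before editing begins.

Both measurements come from cells carrying the fusion, so their difference reflects only the function that survived tagging. A fluorescent protein can reduce that function enough to flatten a demanding assay, while degradation works and other phenotypes respond. Unless the target must be imaged live, constructs will therefore contain only a linker, minimal degron and short epitope. We will enrich by separate drug selection, genotype clones and confirm loss by epitope immunoblot. Because small tags can also harm, each depletion effect, 1 − induced/vehicle, will be reported beside its tagging cost, 1 − vehicle/untreated parent, from the same assay.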